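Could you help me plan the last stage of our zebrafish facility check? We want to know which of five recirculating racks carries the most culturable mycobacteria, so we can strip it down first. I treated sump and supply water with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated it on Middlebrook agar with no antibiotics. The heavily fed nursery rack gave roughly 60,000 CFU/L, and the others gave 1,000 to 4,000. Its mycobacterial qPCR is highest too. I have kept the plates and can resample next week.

Find out what those colonies are before choosing a rack. CPC removes only part of the ordinary flora, and a heavily fed system may have enough left over to fill the plates. That can inflate a count tenfold or more. Your qPCR does not settle the matter, because rich water may favor mycobacteria and their competitors alike.

1. Start with the saved plates. Number the colonies and draw at least 10% at random from each sample. Take more if mycobacteria prove rare, since finding none in n picks leaves room for a share of about 3/n.
2. Subculture the picks and run MALDI-TOF after bead beating, with a mycobacterial library and positive control. Keep separate totals for mycobacteria, other organisms, unidentified isolates and picks that never regrew. Follow up the unidentified ones by acid-fast stain or sequencing.
3. Work out adjusted CFU/L as presumptive CFU/L × (mycobacterial isolates ÷ isolates analyzed). Every sample needs its own fraction. Applying the supply water's fraction to a sump would bring the error straight back.
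4. Next week, add heterotrophic plate counts everywhere, as they are your best warning. At the supply tap, collect both first-draw and fully flushed water and measure any disinfectant residual. In drinking water, thousands of CFU/mL suggest trouble and under about 200 is encouraging. Those are loose guides, so test them against your own identifications in fish water.
5. Plate suspect samples at several volumes to get 1 to 300 colonies. Try an antibiotic-containing selective agar alongside, checking that it recovers a known mycobacterium.
6. Reorder the racks by adjusted count, showing the raw count and number of isolates too. Until then, tell colleagues that the nursery figure may be mostly other bacteria.

Should the nursery end up low by culture but high by qPCR, do not clear it. Overgrowth can mask mycobacteria and CPC kills some, while qPCR includes dead cells. Give both results and label that culture compromised.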